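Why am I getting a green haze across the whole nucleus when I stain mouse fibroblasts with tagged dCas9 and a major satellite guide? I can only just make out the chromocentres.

The likeliest cause is excess dCas9 sticking nonspecifically to DNA and RNA. Titrate down to roughly 5 to 25 nM, preassemble it for ten minutes with a twofold excess of guide, block with BSA, and try washes containing 300 mM NaCl.

Run one coverslip without dCas9 and one with a non-targeting guide. Haze without dCas9 means antibody background or autofluorescence, so dilute the antibodies and check an unstained sample. Haze only with dCas9 confirms sticking.

If the haze drops but chromocentres stay faint, suspect degraded guide or overfixation. Use fresh guide and try 1:1 methanol and acetic acid for 20 minutes at −20°C, since heavy crosslinking restricts access. Real signal should coincide with the bright DAPI foci.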